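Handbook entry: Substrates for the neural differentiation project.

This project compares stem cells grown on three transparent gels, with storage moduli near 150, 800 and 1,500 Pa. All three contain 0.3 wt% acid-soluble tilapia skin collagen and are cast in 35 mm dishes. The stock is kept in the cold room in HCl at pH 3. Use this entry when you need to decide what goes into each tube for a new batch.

1. Fix the molar ratio of NHS to EDC at 0.1, because the customary 0.5–1 makes stiffness hard to predict.
2. Use final EDC concentrations of 22, 50 and 100 mM, with 2.2, 5 and 10 mM NHS. Around 10 mM EDC leaves an unstable layer, and exceeding 100 mM merely approaches a plateau.
3. Combine ice-cold at constant NaCl without neutralizing, since neutralization promotes cloudy fibrils. Let the gels set overnight at 25 °C.
4. Check each new lot by rheometry, because these doses rest on a single collagen source.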